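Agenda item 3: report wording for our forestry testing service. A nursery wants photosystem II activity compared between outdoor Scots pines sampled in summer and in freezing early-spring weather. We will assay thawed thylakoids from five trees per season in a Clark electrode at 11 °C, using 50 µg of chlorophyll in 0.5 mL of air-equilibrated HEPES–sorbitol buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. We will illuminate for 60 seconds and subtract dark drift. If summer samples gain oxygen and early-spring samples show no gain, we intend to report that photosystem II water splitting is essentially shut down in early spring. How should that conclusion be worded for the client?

Our electrode records the net change in dissolved oxygen, while the nursery wants to know how fast water is being split. Those match only if little oxygen is consumed during illumination. Subtracting dark drift removes electrode consumption and steady background uptake, but it leaves any uptake that starts when the lamp comes on.

That matters for these samples in particular. Pines in freezing, bright weather absorb light they cannot use for carbon fixation, and conifers have flavodiiron proteins that can pass electrons from photosystem I back to oxygen. Direct oxygen reduction and photo-oxidation could add to the uptake. If that capacity is greater in early spring and survives isolation, working photosystem II could give us a flat trace. Our air-equilibrated buffer provides plenty of oxygen for it.

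We might hope that the quinone and ferricyanide settle this by intercepting the electrons. They should take many, but they do not block onward transport, and we cannot assume they compete equally well in both seasons. Winter loss and quenching of photosystem II are also likely, so a smaller production rate would be all the easier to mask. We would need oxygen isotopes to separate the two fluxes directly.

The other worries are weaker. Thawing can cost activity, but summer oxygen gain would show that the handling and reagents can work. The shared 11 °C and chlorophyll loading make a fair comparison, and five trees can reveal a large difference. None of that makes net exchange equal production.

We should write: “Summer thylakoids showed net oxygen release in the light, whereas early-spring thylakoids showed none under the same conditions. Photosystem II activity may be reduced, but light-dependent oxygen consumption could mask continuing water splitting, so this result does not establish shutdown.” We can be confident in that wording, while the extent of any masking remains unknown.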